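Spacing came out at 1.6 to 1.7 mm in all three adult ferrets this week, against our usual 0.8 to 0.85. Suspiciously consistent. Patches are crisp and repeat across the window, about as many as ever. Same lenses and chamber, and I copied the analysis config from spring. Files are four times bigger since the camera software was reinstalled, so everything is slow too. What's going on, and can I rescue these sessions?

Almost certainly the reinstall reset the camera from 2×2 binning to 1×1. That gives four times the data and pixels half as wide, so your spring calibration doubles every distance. Your real spacing is 0.80 to 0.85 mm, and the sessions are recoverable.

Compare frame dimensions or binning metadata with a spring file. Width and height should both have doubled. A ruler image or the known chamber diameter will confirm the scale.

Bin copies of the raw data 2×2 and rerun with the spring config, which also restores the speed. Rerun rather than just halving the answers, because any filters defined in pixels acted at the wrong scale. Then restore the camera's binning, and check whether exposure, gain, frame rate and bit depth were reset too.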